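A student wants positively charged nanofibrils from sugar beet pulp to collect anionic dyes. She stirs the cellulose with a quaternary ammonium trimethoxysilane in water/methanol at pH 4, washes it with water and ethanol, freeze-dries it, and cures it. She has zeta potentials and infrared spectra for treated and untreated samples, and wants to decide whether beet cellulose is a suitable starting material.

**1. What would a hasty reading get wrong if the samples look alike?**

It would blame the beet cellulose. The customary pH 4 stabilizes silanols and leaves their fixation to the oven. Because she washes first, essentially all the silane can be gone before curing, even with a large excess.

**2. What should she do instead?**

She should stir the methanolic silane, about 60 mmol per gram of cellulose, in water at pH 8 for two hours. She then adds fibrils dispersed in methanol to reach 2:1 water/methanol, rechecks the pH, and stirs for 24 hours at room temperature. This probably lets the silane condense before washing. Water washing, freeze-drying, and curing at 110 °C for one to three hours follow.

**3. How will she know it worked?**

Ethanol-washed fibrils should have a positive zeta potential while untreated ones remain negative, and should show alkyl bands near 2850 and 1467 cm⁻¹. She must check because the evidence covers only one silane and fibril type. Neither test proves covalent grafting, and she should expect some aggregates under the electron microscope.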